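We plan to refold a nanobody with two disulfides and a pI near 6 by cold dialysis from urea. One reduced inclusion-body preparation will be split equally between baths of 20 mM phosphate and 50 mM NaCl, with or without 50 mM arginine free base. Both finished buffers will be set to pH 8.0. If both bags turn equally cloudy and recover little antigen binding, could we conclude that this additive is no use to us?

Differences in starting material would usually be the objection, but both bags share one preparation.

I would look instead at what matching the buffers takes away. If a treatment acts partly through a second variable, holding that variable constant blocks that route. The comparison is then fair, but it tests only part of what the treatment can do.

The second variable here is pH, which the free base would otherwise raise to about 10–10.5. One three-disulfide chitinase refolds under those conditions and aggregates after back-titration, probably because alkalinity helps chains repel one another and exchange disulfides. Whether your nanobody does so is unknown. Two cloudy bags would show only that 50 mM arginine is insufficient at pH 8, and you might abandon a reagent that would have worked without the acid.

Test the uncorrected buffer before deciding. Set the phosphate and salt to pH 8.0, then add 8.71 g/L free base and simply note the pH in the cold. Run a small bag in this alongside portions titrated to pH 9 and 8. If you can spare the protein, include arginine-free carbonate at the untitrated pH, which should reveal whether alkali alone is enough. Use fresh urea and limit dialysis to about a day, including one buffer change. Then measure total binding activity with every sample at the same assay pH, and use the best condition for the bulk of your nanobody.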